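On a Q Exactive HF mass spectrometer, the relative ion intensities of lipid mediators often stay almost constant below a normalized collision energy (NCE) of about 18, although settings go down to 10. Crowding points near 10 to capture gentle fragmentation therefore often just repeats nearly the same spectrum.

The cause of this plateau is unknown. The instrument may have a floor on the energy it applies, or these ions may simply need more energy to break.

With ample standard, the usual uniform sweep is right, because it takes about two minutes and reveals any plateau. Cover NCE 10-60 in unit steps with about 16 scans each.

If you can afford only a few settings, first infuse each analyte and take about 15 scans each at NCE 10, 14, 18, 20 and 24. If intensities at 10, 14 and 18 differ beyond scatter, keep the low points. If all five settings agree, look higher for the plateau's edge. If change begins around 18-24, first try one point on the plateau and dense sampling above it, such as 10, 18, 20, 22, 24, 27, 32 and 40 for an edge at 18. Continue toward 60 if a fragment is still rising. Whether this matches a full sweep's accuracy isn't established.

A workable fitting recipe for this instrument follows.

1. Extract ions within 5 ppm and divide each intensity by the summed intensity in its scan.

2. Fit each ion with a shifted, scaled log-normal curve:

   I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

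   Here E is NCE, s scales the height, δ shifts the curve, and μ and σ set position and width. Keep σ and E+δ positive, and use more than four energies, counting the plateau as one. Run bounded least squares from a grid of starting values and keep the fit with the lowest Akaike information criterion.

3. Plot residuals against energy. Full sweeps generally give residuals well below 0.1 in relative intensity, but fits can miss systematically at either end. If the low end fits poorly, try refitting without the plateau points and see whether residuals above the edge improve.

Whether the plateau occurs with other compounds, charges or instruments isn't established, so check their lowest settings before skipping any. Quantifying at one fixed NCE against calibrants at that setting needs no change.

Wherever you find a plateau, report the measured intensities within it and use fitted predictions only above its edge.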